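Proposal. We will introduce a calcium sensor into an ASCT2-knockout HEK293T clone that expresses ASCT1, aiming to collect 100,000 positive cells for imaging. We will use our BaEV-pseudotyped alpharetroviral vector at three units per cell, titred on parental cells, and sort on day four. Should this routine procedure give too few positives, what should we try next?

Review. Your dose was established for a different kind of recipient. Such figures keep their original assumptions, and adjusting them slightly can leave an enormous error. In newborn mice, even a dose that seems low for gene delivery produces dozens of vascular lesions when one or two are wanted, probably because the usual scale was built for reaching many cells.

Your scale was built on cells with ASCT2, and errs towards too little delivery. You could waste weeks blaming the sensor or the vector batch.

Expect that shortfall. Human ASCT1 is a listed BaEV receptor and supports strong fusion, but alone gives about 0.05–0.3% transduction at your dose, against over 75% with ASCT2. Doubling the dose or adding spinoculation will not recover a thousandfold loss of titre. Move to VSV-G, preferably from the start. If BaEV must stay, measure several doses on this clone against double-knockout background, sort a few positives and expand them, and then recheck their receptor expression, since rare positives may be atypical.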